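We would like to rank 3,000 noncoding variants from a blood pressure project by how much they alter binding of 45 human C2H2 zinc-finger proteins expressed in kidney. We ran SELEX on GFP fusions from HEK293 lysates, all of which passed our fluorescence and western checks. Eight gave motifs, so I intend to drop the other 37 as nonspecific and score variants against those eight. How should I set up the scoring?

Recover the missing motifs before you rank anything, or variants affecting most of your proteins will look harmless. Human lysate gives motifs for only about a sixth of these factors, and good expression does not make a negative result meaningful.

Remake the 37 in wheat germ extract, which works for around half of such proteins overall. That figure is rough and may be lower among previous failures, so pilot a dozen alongside two of your successes. Use an SP6 vector with N-terminal eGFP, add array-only versions of large proteins, and allow 5 µL of coupled transcription-translation reaction per selection per cycle. Accept motifs that an independent assay or a replicate confirms. Your existing eight can stay on the same terms, since sources generally agree when both work.

Then convert each motif to a log-odds matrix. For each allele, take the best score across both strands and all windows covering the variant. Rank by the difference between alleles, requiring at least one to be a good match. Report proteins that still lack motifs as unassessed.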